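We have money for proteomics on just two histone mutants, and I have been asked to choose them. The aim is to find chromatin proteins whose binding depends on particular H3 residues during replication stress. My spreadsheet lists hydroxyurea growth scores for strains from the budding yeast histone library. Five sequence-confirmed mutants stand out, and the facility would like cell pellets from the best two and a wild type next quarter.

My choice depends on whether those scores belong to the substitutions. If a stock has diploidized or picked up another mutation, we could spend the budget characterizing that accident. Picking the most sensitive strains is no protection, because strong phenotypes can disappear on rebuilding, while other mutants become sick without any drug.

I'll remake all five before ranking them. Each marked cassette goes into a fresh haploid with one H3-H4 locus intact and the other replaced by a different marker. I'll confirm the marker swap, flanking PCR and sequence, then cross in the second deletion. The wild type gets identical treatment. Normal mating doesn't establish haploidy, so I'll check parents and finished isolates by flow cytometry beside haploid and diploid references.

After freezing several independent isolates, I'll test them with and without hydroxyurea. The two slots go to alleles whose sensitivity recurs and segregates with them, and the pellets will come from the new strains. The present ranking may survive, but there is too little evidence to predict that.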